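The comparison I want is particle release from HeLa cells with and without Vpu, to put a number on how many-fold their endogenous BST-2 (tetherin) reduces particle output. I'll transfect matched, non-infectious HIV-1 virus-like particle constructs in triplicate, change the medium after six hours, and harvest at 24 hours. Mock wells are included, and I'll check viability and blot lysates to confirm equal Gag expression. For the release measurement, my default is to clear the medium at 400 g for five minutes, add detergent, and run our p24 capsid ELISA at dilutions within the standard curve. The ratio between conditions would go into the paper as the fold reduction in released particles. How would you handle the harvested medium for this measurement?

The reported ratio must represent particles, so the issue is what else in the medium contributes p24. Mock wells cover background from cells and reagents, the lysate blot covers unequal expression, and dilution within the standard curve covers saturation.

The 400 g spin removes cells, but leaves small debris and soluble protein alongside particles. Detergent then opens the particles, which also erases any distinction between capsid that was enclosed and capsid that was already free. Transfected cells can shed non-particulate Gag or p24, and tetherin, which retains budded particles, is not expected to restrict that material equally. Mock wells contain no Gag and cannot reveal it. Good viability does not exclude it either, since leakage from a few strongly expressing cells could rival a small released fraction.

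This matters most without Vpu, where particle output is lowest. For illustration, particle signals of 100 and 5 give a true ratio of 20. Adding just 5 units of free p24 to each gives 105 divided by 10, or about 10. The actual free fraction is unmeasured, and findings on its size under restricted release are mixed across labs, but a modest amount could halve the published number while leaving the triplicates in close agreement.

Particles should therefore be separated before lysis. Keep the low-speed spin, pass the supernatant through a low-binding 0.45 µm filter, and pellet equal volumes through a 20% sucrose cushion at about 100,000 g for 90 minutes at 4 °C. Remove the supernatant and cushion thoroughly, resuspend the pellets in equal volumes, and only then add detergent and run the ELISA. Report the ratio of pelleted p24 as the Vpu-reversible reduction in particle release.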